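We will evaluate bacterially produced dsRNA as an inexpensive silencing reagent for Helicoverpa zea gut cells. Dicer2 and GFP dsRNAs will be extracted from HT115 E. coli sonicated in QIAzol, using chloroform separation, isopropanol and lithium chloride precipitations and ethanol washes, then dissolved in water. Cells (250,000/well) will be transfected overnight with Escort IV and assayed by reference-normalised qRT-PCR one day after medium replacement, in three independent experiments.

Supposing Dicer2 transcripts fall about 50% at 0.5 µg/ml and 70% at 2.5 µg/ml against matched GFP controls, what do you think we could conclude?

If this result were misleading despite good controls, I would look first at what accompanies the dsRNA. Bacterial RNA, cell-wall material, phenol or lithium could impair attachment or growth and alter transcription. However, the precipitations and washes should remove most of the chemicals, and the GFP preparation goes through the same host, extraction and transfection. Reference normalisation also corrects for simple cell loss. To fake your result, contamination would have to be consistently worse in the Dicer2 preparation and depress Dicer2 two- to threefold relative to the reference. That is unlikely, particularly if cell appearance and reference Ct values are comparable.

A less visible problem is that dsRNA can itself induce Dicer2 in insects. If the GFP preparation contained much more true duplex per microgram, it could raise the baseline and exaggerate knockdown. Both treatments supply dsRNA, though, so the imbalance would need to be substantial at both doses. Comparing the duplex bands on a gel would cover this cheaply.

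Finally, leftover Dicer2 dsRNA could be reverse-transcribed and counted if your amplicon overlaps the trigger, which the GFP control would not reveal. That would add signal and hide silencing, so it cannot explain the fall you describe. Primers outside the trigger avoid it.

I would conclude that your bacterially produced dsRNA is active and gives sequence-dependent knockdown of Dicer2 mRNA in these transfected cells, with a greater effect at the higher dose. Dicer2's own role in RNAi does not undermine this, since existing protein can process the trigger while its transcript declines. The result supports the method as an inexpensive cell-culture reagent, with about 50% knockdown at 0.5 µg/ml and 70% at five times that amount. It would not yet establish protein depletion, performance against other genes, or activity without transfection or by feeding.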